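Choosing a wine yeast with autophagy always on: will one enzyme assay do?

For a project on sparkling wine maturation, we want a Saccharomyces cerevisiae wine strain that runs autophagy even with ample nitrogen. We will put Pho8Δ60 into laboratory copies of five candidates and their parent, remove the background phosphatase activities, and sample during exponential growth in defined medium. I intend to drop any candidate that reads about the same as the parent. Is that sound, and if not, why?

Retest those candidates under hydroxyurea (HU) arrest first. Fed, dividing yeast can have constitutive autophagy and still show hardly any extra Pho8Δ60 activity. The known example is the Atg13-44A allele on a plasmid, whose faint signal becomes strong in HU while wild type stays put. It is not established that wine strains or other mutations respond this way, so your parent control is essential.

Grow each candidate and the parent to log phase in one batch of medium, keeping the construct type the same. Set them to OD600 0.3 and make three subcultures apiece. Bring one to 200 mM HU from a fresh 2 M stock, let one carry on growing, and deprive one of nitrogen to prove that the reporter responds. Take OD readings along the way and assay after four hours. Resist going to eight for a bigger number, as TORC1 is only known to remain active at four.

A response in the candidate alone is the result you want. Confirm it as bulk autophagy by showing that deleting ATG17 removes it and deleting ATG19 does not. A response in the parent too confounds the test. No response in either, with growth slowed and starvation effective, means no detectable induction in this setup.

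As for why it happens, the favored explanation is that growing cells keep diluting the activated enzyme, and arrest lets it build up. That has not been proved. HU is also a stress, and it could push a sensitized mutant into more autophagy while leaving the parent unaffected. Finding extra autophagic bodies in untreated pep4Δ cells would show that induction occurs without the drug, but would not explain the drug's effect.

The open mechanism leaves the protocol unchanged and limits only your claim: you cannot present HU values as the flux in untreated cells, let alone in wine. Advance candidates that reproducibly beat the parent untreated, and give all the others the four-hour test before cutting any.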